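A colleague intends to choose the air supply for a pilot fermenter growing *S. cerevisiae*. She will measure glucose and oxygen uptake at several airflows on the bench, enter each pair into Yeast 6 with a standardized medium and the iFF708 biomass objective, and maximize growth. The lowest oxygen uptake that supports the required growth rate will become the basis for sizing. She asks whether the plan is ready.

Turning down the air while feeding sugar produces high glucose-to-oxygen uptake ratios. There, Yeast 6 overpredicts growth despite both measured constraints, owing to a high-flux loop through mitochondrial aspartate transport. Her plan could therefore make inadequate aeration look sufficient.

She should retain both constraints and set the bounds of r_1117 alone to (0, 0) for every airflow, which gives predictions that correlate well with measured growth. That edit comes before any ATP maintenance adjustment, since maintenance cannot remove the loop. Add the block, then size the air supply.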